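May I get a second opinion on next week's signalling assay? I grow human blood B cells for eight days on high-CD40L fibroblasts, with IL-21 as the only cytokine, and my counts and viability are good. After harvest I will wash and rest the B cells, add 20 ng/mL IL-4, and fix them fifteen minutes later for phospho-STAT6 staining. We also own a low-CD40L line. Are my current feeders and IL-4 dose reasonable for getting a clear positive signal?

Yes, keep both. IL-4 is a liability for yield when B cells spend days growing in it with IL-21 and CD40L, and that is when high-expressing feeders make matters worse. Your cells first meet IL-4 after expansion has finished and are fixed fifteen minutes later, so it has no opportunity to affect their growth. Changing feeders or reducing the dose to protect yield would gain you nothing.

Run it as a standard phospho-flow assay. Give every sample the same rest period, stain with a fixable viability dye, and divide each donor's cells between an IL-4 tube and a vehicle tube. Stimulate at 37 °C, staggering additions so that each tube receives exactly fifteen minutes. Fix immediately, permeabilise using a method validated for your antibody, and stain for phospho-STAT6 and a B-cell marker that tolerates the procedure.

Gate on single B cells that were alive at fixation, excluding any fibroblasts. Then compare median fluorescence with the matched vehicle control. Your 20 ng/mL is an ordinary dose for this purpose.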